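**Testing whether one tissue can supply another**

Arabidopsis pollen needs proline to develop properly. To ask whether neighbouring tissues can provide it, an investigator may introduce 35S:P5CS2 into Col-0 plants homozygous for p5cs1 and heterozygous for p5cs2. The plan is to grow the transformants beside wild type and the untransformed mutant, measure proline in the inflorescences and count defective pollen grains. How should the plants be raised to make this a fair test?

The test requires flowers that actually contain adequate proline, and the constitutive promoter does not ensure this. Under normal watering, these transformants have low inflorescence proline, even when expression and proline were high before flowering. Mild salt restores it to approximately the level in unstressed wild type. The customary practice of avoiding all stress and rejecting low lines thus eliminates plants that could answer the question.

Why do the plants behave this way? The transgene is probably silenced around flowering, with salt relieving the silencing. Alternatively, salt may change proline metabolism or transport on top of residual transgene activity. The choice of treatment does not depend on which account is right, because floral proline recovers in either case.

The procedure begins with keeping the lines, whatever their floral readings on plain water. When flowering starts, water them with 100 mM NaCl twice a week, and maintain this to the end of the experiment. Give the same treatment to wild-type and untransformed mutant plants growing alongside, since these reveal what salt does without the transgene. Reserve some wild type on plain water to supply the unstressed reference. Then measure proline in inflorescences, rather than rosettes, and score the pollen.

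About half of the transformants' pollen remains defective. Salt neither repairs the defect nor evidently makes it worse. What it improves is the meaning of the negative result, because a general shortage of proline in the flower is no longer an explanation.

The site of synthesis matters here. The 35S promoter is essentially inactive in maturing pollen. Expressing P5CS2 in pollen itself gives full rescue, and expressing it in the tapetum, the adjacent nourishing layer, gives partial rescue. Neither arrangement requires salt. For the 35S experiment, however, write salt watering into the design from the outset.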